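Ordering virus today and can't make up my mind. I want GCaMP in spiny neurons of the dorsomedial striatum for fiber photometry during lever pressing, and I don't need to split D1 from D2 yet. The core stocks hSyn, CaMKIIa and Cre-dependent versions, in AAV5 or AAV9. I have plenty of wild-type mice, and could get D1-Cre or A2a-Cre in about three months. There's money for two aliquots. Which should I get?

Get AAV5 CaMKIIa GCaMP and start in your wild types. Spiny neurons make up about 95% of striatal neurons and express well from this promoter, so they will dominate the signal, although it doesn't strictly exclude interneurons. AAV5 also tends to be easier to confine to dorsomedial striatum. I'd buy both aliquots from one lot, choosing jGCaMP8m or 8s if stocked, or otherwise 7f or 6f.

The alternatives are better in these cases:

- Choose hSyn if that lot is already proven locally, since the bulk signal should be similar.
- Choose AAV9 if you want stronger, wider expression and can tolerate more spread.
- Buy the Cre-dependent version later, once you need to separate the pathways and have the mice.

Start with 300 to 500 nL at about 5 × 10¹² vg/mL, around AP +0.6, ML 1.5 and DV −2.8 mm from bregma. Inject at 100 nL/min and wait ten minutes before withdrawing, because backflow readily labels cortex. Place a 400 µm fiber 0.1 to 0.2 mm above the injection, allow three to four weeks, and record with a 405 or 415 nm reference channel.

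Pilot three or four mice for signal and placement before committing the cohort, and split the virus into single-day portions at first thaw for storage at −80°C.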